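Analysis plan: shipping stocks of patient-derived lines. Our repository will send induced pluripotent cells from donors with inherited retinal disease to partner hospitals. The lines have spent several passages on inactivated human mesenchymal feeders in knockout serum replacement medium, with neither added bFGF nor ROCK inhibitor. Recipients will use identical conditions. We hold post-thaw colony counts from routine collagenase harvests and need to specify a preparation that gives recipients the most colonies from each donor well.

The primary comparison will be Accutase single cells against collagenase clumps. Comparing only clump preparations could miss the better option, because on these feeders single cells can return more colonies despite low individual survival.

Matched wells will be assigned to each harvest. Single-cell suspensions will be diluted, strained, counted and spun at about 200 × g for five minutes. Both arms will be frozen at one well per vial by our DMSO procedure and thawed into triplicate wells of fresh mesenchymal feeders. Neither will receive bFGF, which suppresses single-cell recovery here.

At about day 12, we will count undifferentiated, alkaline phosphatase-positive colonies. The endpoint is calculated as follows:

Yield per harvested well = mean colony count ÷ fraction of a harvested well seeded per recovery well.

Yields will be compared within each line, treating independent freezes as replicates. No fold gain is assumed, because the evidence is thin. This design cannot separate enzyme from aggregate size. Release will require pluripotency markers and a normal karyotype, since dissociation can select abnormal clones.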